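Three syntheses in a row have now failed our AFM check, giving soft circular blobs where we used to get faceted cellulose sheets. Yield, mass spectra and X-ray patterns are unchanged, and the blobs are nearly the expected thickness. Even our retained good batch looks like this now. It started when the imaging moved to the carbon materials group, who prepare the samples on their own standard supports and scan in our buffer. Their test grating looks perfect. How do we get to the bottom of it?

I suspect the support. A carbon group probably uses graphite (HOPG), on which synthetic cellulose sheets can appear as soft, round features of nearly the right thickness. Graphite may reorganise the material or pick up different particles from the suspension. The retained batch and unchanged analyses suggest that the syntheses are fine, and a grating only checks the scanner and tip.

Ask what they use, then image the good batch on both their support and freshly cleaved, bare mica, since the effect may vary with end group and chain length. Use your old protocol on both, or spread 60 µL at about 4 mg/mL in water over 1 cm², air-dry for 16 hours, rinse with water and scan gently in buffer. If the facets return on mica, write that preparation into the check and retest the three batches, reporting dimensions as dried and rehydrated if you dried them.

Also have them run their exact preparation with no cellulose, because graphite can carry similar-looking nanobubbles, encouraged by cold buffer or an alcohol rinse. Blobs on that blank aren't your product. Repeat it with degassed, room temperature buffer and no alcohol, and bubbles should become much rarer. If they persist, suspect oily droplets from syringes, tubing or adhesive, and try clean glassware. If the blank is clean, the blobs are probably your material on their support. Lower the force and fit a fresh soft probe to rule out deformation or a coated tip.

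Should blobs appear on mica or your original support too, remake the buffer and check the good batch dry or by TEM before changing the synthesis.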